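Seeing that inducer makes no difference, a hasty reader might decide that a bacterial gene switch never turned on. In Pseudomonas putida, it may never have turned off. A tetracycline-controlled cassette borrowed from E. coli can be nearly fully active there without inducer, possibly because repressor is scarce.

Another supposedly silent system is a high-copy plasmid built for T7 polymerase, placed in bacteria that lack the enzyme. It can still yield protein above natural levels, perhaps because the host's polymerase reads it. Both look like zeros on paper, and both retain enough activity to matter.

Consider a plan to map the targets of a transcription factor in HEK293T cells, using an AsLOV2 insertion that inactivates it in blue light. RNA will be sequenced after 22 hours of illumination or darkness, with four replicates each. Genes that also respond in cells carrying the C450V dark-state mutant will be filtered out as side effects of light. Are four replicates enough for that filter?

The filter trusts the mutant as the microbiologist trusts an uninduced flask. If some light sensitivity survives, a day's exposure can shift the factor's real targets in the control too. Those genes will be struck off, with the most responsive at greatest risk. Extra replicates would only detect the unwanted response more reliably.

With a sensitive overnight reporter, C450V can switch about twentyfold, against about 150-fold for the parent. The lit-state mutant I532E/A536E can respond just as much, so it is no substitute. Q513L can abolish the response and is the better candidate for this filter, although results across laboratories are mixed.

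Before settling the replicate count, run a pilot on one known target. Compare Q513L, the parent and the factor lacking AsLOV2, in darkness and under the full 22-hour exposure. Proceed if Q513L gives a dark/light ratio near one at about the parent's dark output, and use the pilot's variability to help size the sequencing run.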